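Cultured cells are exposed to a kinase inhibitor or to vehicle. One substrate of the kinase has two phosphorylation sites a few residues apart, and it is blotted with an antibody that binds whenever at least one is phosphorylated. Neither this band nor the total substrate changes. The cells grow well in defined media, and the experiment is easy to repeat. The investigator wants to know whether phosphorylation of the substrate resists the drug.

**1. Does the blot demonstrate resistance?**

No. It pools two forms, so its fold change is approximately f × single fold change + (1 − f) × double fold change, where f is the single form's share of baseline signal. If f were one third, doubling the single form and halving the double would give exactly one.

**2. Which measurement would settle the matter?**

Grow light vehicle and heavy treated cultures by SILAC, and mix equal amounts of protein. Digest so that one peptide retains both sites and the epitope, then capture it with the same antibody. Mass spectrometry separates the forms by 79.97 Da. Calculate heavy/light for each, and divide by heavy/light for a separately captured unmodified peptide from the substrate.

**3. How should the outcome be read?**

A falling double form shows a response, even if the single form rises. Two unchanged forms support resistance, provided another pathway marker responded. How often cancellation occurs is not established, so confirm it with a label swap, which should invert the raw ratios. These ratios give neither occupancy nor the single phosphate's position.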